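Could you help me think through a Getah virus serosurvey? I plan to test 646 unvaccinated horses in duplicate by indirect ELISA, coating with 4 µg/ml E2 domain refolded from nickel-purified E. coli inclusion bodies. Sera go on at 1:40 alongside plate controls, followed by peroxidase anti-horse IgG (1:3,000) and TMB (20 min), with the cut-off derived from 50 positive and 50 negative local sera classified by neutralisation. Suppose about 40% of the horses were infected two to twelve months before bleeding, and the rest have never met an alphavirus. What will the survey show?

The main concern is whether refolded bacterial E2 represents the viral protein well enough. Some conformational epitopes will be missing, but horses respond polyclonally, and the assay needs only part of that response. Assuming 100 µl volumes, each well is offered 400 ng of antigen, roughly its binding capacity. Serum at 1:40 supplies roughly 30 µg of IgG, so even if only 0.01–0.1% recognises the fragment, 3–30 ng is available, against a detection requirement of around a nanogram or less. Strong sera may saturate the colour reaction, which affects quantification but leaves them positive. IgG develops within weeks and generally persists beyond a year, covering the stated interval.

Conversely, antibodies to residual E. coli proteins could raise the background at this dilution. However, the 50 local negatives carry comparable antibodies, so the cut-off accounts for that background, while the 50 positives would expose poor antigen recognition.

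The remaining errors partly offset each other. With illustrative sensitivity and specificity of 95%, about 13 of 258 infected horses would be missed and 19 of 388 uninfected horses called positive, giving 41%. At 90% for both, the result is 42%. Reaching 30% would require sensitivity to fall to about 70%, and reaching 50% would require specificity near 80%. Either failure would be evident in the reference panel.

The survey should therefore show a seroprevalence close to 40%, or roughly 260 positive horses, with a sampling margin of about four percentage points and a few borderline sera. The plan is sound as described.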